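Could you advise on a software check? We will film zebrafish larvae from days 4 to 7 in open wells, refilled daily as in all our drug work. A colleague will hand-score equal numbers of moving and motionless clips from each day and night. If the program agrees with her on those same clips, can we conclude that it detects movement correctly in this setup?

Yes. Your plate does have the cycle of drying and refilling that makes salt levels swing. Such swings may be why open plates reportedly give weaker behavior, and I would seal the wells with film for a study of undisturbed sleep.

To mislead you, though, a change in behavior would have to enter the comparison. Your colleague and the program see identical footage, so a larva that is still for any reason is still for both, and you are sampling plenty of movement too. Keep the open plate and daily refills, and report agreement separately for light and darkness.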